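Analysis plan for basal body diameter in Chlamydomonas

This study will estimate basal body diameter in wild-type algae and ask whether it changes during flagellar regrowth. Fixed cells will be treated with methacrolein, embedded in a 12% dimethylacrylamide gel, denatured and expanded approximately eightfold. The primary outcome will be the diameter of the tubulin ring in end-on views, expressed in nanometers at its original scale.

Dividing by a gel's expansion factor underestimates any structure that expands less than the gel. With this gel and urea/SDS, centrioles in some human cell cultures finish a third smaller after 3 hours of methacrolein than after 7–10 minutes. Algae will need their own check.

We will anchor before gelation for 8 minutes in 0.1% methacrolein at 37 °C, then compare about 20 scaled control diameters with matching electron microscopy dimensions. A mismatch will prompt a review of denaturation and gel composition. Upon agreement, we will apply each gel's factor to the regrowth samples.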